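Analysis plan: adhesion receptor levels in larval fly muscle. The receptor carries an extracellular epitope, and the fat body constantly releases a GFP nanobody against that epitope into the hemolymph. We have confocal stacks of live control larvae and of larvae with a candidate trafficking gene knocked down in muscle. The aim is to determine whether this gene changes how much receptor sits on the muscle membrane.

Ordinarily, whole-cell GFP would stand for surface abundance, but nanobody enters with the receptor and can accumulate despite acidity and degradation. Reduced uptake could therefore resemble surface loss.

We will first compare summed punctate and diffuse fluorescence in controls, using Rab7 overlap and photobleaching of directly tagged receptor to help distinguish vesicles from membrane. We will then score intensity and puncta density separately by genotype. If vesicles dominate and both scores fall, reduced endocytosis will be our working explanation. Any claim about surface abundance will require cold surface staining.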